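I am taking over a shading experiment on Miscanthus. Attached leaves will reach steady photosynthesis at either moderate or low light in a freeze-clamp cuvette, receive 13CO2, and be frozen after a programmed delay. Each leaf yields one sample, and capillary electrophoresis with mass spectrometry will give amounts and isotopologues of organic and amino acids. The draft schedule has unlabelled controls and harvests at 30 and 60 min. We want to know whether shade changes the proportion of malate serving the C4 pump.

I should add clamps at 5, 10, 15 and 20 s and read malate labelling against aspartate, separately for each light level. The scheduled harvests give only upper bounds, because long pulses can also label malate that has no role in the pump. If shade alters that slower contribution, I could mistake it for a change in the pump's pool. Aspartate makes a useful reference because nearly all of it is active and it draws on the same oxaloacetate.

First, I'll replicate those early times and the zero controls, keep the long pulses, and add one and two minutes. Unlabelled aspartate (m0) should head towards zero in one phase, usually getting under 10–20% within two minutes.

Next comes the essential calculation. With each leaf as its own point, I'll fit malate m0 (%) = a + b × aspartate m0 (%) over 0–20 s. Shade may shift the initial linear window, so I'll examine the residuals. Each treatment's active percentage is 100 − a, reported with a confidence interval.

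Then, from total malate T, I'll get the active amount as T × (100 − a)/100. Removing T × a/100 from the m0 amount, with m1–m4 untouched, lets me recalculate the distribution.

Corrected m0 ought to be near zero around two minutes, with m1 cresting at roughly 75–90%. I won't interpret later negative m0 as pump kinetics, or count early agreement with aspartate as validation. To test label delivery, I'll see whether the summed 0–5 s slopes of malate and aspartate m1 amounts reach net assimilation.

Slower turnover of active malate would bias my answer down, while inactive aspartate would bias it up. Reports from different labs don't all agree, and the regression is untested at low light, where the plateau's excess may be small. I'll therefore compare both estimates within each treatment and borrow no conversion factor between them.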